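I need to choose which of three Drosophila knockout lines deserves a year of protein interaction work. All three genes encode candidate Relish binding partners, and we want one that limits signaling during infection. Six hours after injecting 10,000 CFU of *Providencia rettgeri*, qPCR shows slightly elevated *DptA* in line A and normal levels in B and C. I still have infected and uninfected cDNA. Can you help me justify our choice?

Keep all three until you have measured *Attacin D* in that cDNA. Following such a strong infection, Diptericin can entirely overlook a missing Imd inhibitor that *AttD* exposes, so B and C have not been excluded.

Normalize to your reference gene, subtract the infected wild-type ΔCt, and rank the lines by 2^(−ΔΔCt), with confidence intervals. Inspect the uninfected samples for basal changes. Reports from different groups do not all agree, so infect a *pirk* mutant alongside wild type and check that *AttD* detects it before dropping any candidate.

Next, run *Defensin* to guide the interaction work. If both transcripts rise, consider general restraint of the pathway. If only *AttD* rises, consider selective repression of Relish-only transcription, which Toll's contribution to *Defensin* can obscure. Treat this as a hint specific to your bacterium, because after *Listeria* infection *Defensin* relies on Imd alone.

Commit the year to a line whose *AttD* excess repeats and disappears on rescue. Line A needs that test too, since its small Diptericin change could come from genetic background.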